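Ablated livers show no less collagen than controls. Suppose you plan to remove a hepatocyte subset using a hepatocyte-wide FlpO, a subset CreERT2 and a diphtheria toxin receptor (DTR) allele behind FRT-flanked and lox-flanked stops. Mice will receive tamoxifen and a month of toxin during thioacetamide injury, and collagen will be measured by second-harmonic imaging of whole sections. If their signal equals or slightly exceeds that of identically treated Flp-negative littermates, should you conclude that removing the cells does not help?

Add littermates with only FlpO and DTR, given the same injury, tamoxifen and toxin, before interpreting the result. In the related Alb-DreERT2/p16-CreERT2 system, the broad driver and DTR suffice for very mild fibrosis in zones 1 and 2 after four weeks of CCl4, tamoxifen and toxin. Controls without the broad driver lack it. Your Flp construct will not necessarily do the same, but a similar background could conceal a small benefit.

To check, put a few FlpO; DTR mice through the complete schedule, half with toxin and half with vehicle, next to toxin-treated Flp-negative mice. Measure collagen blind in each zone, with Sirius red on adjacent sections, since a whole-section average can bury a faint local excess.

If carriers have extra collagen, the most promising first move is to use the toxin-treated ones as your main comparator. If that excess is near your expected effect and exceeds what vehicle leaves, try lowering the toxin and verify both fibrosis and target-cell clearance again.

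Hold the conclusion of no benefit, and run the next ablation cohort alongside FlpO; DTR littermates.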